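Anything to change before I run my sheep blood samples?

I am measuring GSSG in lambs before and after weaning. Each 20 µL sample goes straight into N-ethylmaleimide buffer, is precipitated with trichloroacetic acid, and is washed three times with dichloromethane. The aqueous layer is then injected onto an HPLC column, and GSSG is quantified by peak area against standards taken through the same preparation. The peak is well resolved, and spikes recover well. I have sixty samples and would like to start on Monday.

Best answer: Go ahead as planned. Dichloromethane causes trouble when the washed extract makes up much of a glutathione reductase cycling reaction. There it costs about half the rate, probably because dissolved solvent inhibits the enzyme, and octanol is the better wash. Your GSSG is measured as an HPLC peak, so there is no reductase to inhibit and no reason to change solvents on that account. Keep the dichloromethane, read the peak areas against your processed standards, correct for dilution, and include your usual blanks and spiked controls in the run.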